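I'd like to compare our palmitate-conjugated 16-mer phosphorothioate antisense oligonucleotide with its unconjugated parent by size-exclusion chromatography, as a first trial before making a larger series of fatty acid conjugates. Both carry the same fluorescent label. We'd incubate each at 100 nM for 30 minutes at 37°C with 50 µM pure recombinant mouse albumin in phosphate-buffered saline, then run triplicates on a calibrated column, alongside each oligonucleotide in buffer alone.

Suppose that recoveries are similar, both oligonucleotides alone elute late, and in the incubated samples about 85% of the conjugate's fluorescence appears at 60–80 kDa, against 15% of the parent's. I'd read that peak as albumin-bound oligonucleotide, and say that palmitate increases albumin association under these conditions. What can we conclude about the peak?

The column reports size and the detector reports the label, so calling this peak albumin-bound means ruling out other ways for fluorescence to elute there. The position fits, at least. Albumin is about 66 kDa and the oligonucleotide adds roughly 6, although that difference is too small to distinguish the complex from albumin itself.

My first thought is that a palmitate conjugate could form micelles or aggregates of similar size. But at the same concentration in buffer alone, it elutes late. That also rules out the free strand simply running large because it is extended and charged. Could albumin drive self-assembly by crowding? At 50 µM it is only about 3 mg/mL, far too dilute to make that a convincing explanation.

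Could the carrier be some other protein? In plasma that would be a real problem, since several proteins overlap in that range. Here you have supplied pure recombinant albumin, so there is no credible competing carrier. There is also little opportunity for enzymes to release the label in half an hour, with purified protein and a phosphorothioate backbone.

What about the signal itself? Albumin's own fluorescence would contribute equally to both samples, so it could account for no more than the parent's small peak. Binding through the dye or backbone is available to both molecules, and may explain that 15%. Similar recoveries argue against selective loss on the column, and a change in dye brightness large enough to turn 15% into 85% should have shown up in the total signal.

Finally, complexes can dissociate as they travel through the column. The parent might bind more in the tube than its peak suggests, so these percentages describe association that survives separation, rather than equilibrium occupancy. Your claim doesn't require an affinity measurement, though.

With those results, I would read the peak as albumin-bound oligonucleotide and conclude that palmitate increases albumin association under these conditions. Go ahead with the comparison as planned.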